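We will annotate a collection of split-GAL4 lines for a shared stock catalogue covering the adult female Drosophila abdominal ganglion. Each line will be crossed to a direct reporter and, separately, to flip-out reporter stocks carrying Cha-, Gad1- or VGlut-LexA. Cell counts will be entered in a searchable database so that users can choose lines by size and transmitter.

Flip-out counts do not necessarily partition a separately counted parent. In this ganglion, the three transmitter intersections of one line, and possibly others, reach nearly double its direct reporter count. An automatic percentage field would list that line as about fully cholinergic while also calling most of it GABAergic.

Each record will therefore hold four separate counts, each with its reporter, mean, standard deviation and number of animals. The database will sum the intersections and flag any clear excess over the parent. Records missing an intersection will be marked incomplete, because a lone count can hide a mismatch. Unflagged lines will not be certified as nested, since totals do not identify cells.

Where users need a fraction, we will stain about six ganglia per genotype for reporter, GABA at 1:100 and nuclei, with uniform imaging and blind scoring. The published value will come from parent ganglia only, as double-positive cells over all reporter-positive cells.

All other lines will be released with searchable counts alone, and the database will calculate neither percentages nor remainders for them.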